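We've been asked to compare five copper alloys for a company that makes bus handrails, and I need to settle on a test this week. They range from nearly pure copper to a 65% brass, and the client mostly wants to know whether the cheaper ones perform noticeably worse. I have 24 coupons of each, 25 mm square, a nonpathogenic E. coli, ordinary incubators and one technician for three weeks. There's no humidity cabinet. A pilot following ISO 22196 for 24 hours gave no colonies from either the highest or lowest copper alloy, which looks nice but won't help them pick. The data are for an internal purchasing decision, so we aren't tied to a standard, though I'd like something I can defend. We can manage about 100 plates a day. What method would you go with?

I'd shorten your covered film test into a time course, since 24 hours hides differences in killing rate.

- Grow cells identically throughout. Broth cultures can outlast plate-grown cells on copper, though this varies between labs, so recheck your timings if you switch.
- Clean all coupons identically. Apply 50 µL at 10^7 cfu/mL in 1/500 nutrient broth under 20 mm square film, at room temperature in a sealed box with wet tissue.
- Use six coupons per alloy to scout 5 to 120 minutes.
- Run three informative times in duplicate on three days, with stainless steel at each time and zero.
- Vortex in 10 mL SCDLP neutraliser. Spread one plate neat and spot dilutions on another, giving about 80 plates per run.

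Compare log reductions, agreeing beforehand what counts as worse, perhaps one log. If alloys tie, reclean the finalists and try drying 2 µL droplets, which better mimic handrails.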